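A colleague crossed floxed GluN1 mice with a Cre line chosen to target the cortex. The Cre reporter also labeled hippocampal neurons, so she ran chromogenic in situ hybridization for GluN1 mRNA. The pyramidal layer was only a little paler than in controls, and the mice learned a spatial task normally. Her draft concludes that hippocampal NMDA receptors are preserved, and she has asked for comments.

The conclusion goes beyond her data. Cre deletes cell by cell, and stained neighbors probably conceal negative cells while sustaining behavior. Roughly half the neurons could lack NMDA currents, although evidence for that figure is thin. She should voltage-clamp neurons from several mutants and floxed controls in magnesium-free solution with glycine and GABA blockers. Cells are positive if slow events survive NBQX and disappear in D-AP5, and negative if they have only fast events that NBQX eliminates. Until she has the negative fraction, her draft should say that substantial mosaic deletion remains possible.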